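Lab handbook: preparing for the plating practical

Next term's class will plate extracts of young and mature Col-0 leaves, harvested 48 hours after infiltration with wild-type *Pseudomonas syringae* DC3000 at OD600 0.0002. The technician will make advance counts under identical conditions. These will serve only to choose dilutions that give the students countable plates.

1. Confirm the purpose. Wild type can conceal an age difference in resistance that a coronatine-deficient mutant reveals. Labs disagree on this, so resistance comparisons should check both strains locally. Choosing dilutions requires only the wild-type load.
2. Infiltrate wild type alone, because that is what the students will count.
3. Plate a tenfold series from each age at 48 hours, so that the class conditions are matched.
4. Select the dilution giving roughly 30–300 colonies for each age, and assign it with its two neighbors to allow for variation.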